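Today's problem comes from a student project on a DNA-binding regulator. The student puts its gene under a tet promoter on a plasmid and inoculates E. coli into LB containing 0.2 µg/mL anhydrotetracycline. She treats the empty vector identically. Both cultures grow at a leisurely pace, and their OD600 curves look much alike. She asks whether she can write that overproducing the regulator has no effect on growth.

She cannot yet, because two curves can match when both cultures are inhibited. When this inducer is present from the beginning, the vector alone can impair growth enough to mask what an insert does. We do not know the mechanism. Would testing the inducer on cells without a plasmid settle it? No, because those cells can be perfectly healthy while her control suffers.

What she needs is a healthy control, and she gets it by changing the timing. Have her grow three separate cultures per plasmid, uninduced, to OD600 0.5. Only then does she divide each into two flasks, one with her original dose and one with solvent.

Two hours later, she works out D = log2(final OD / OD at induction) for every flask, then ΔD = D(induced) − D(uninduced). The empty vector should sit near zero. She must verify that, since this timing is not established for every host. A clearly lower ΔD for the regulator indicates inhibition. If she still sees no difference, arrest is unlikely, although so few doublings could miss a subtle effect.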